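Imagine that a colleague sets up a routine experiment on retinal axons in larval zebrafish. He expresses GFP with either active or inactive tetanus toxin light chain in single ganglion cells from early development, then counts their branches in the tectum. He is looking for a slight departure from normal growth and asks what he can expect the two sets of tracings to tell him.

He can expect to learn how the constructs differ, but any change they share will cancel, potentially hiding his slight effect. Inactive toxin can subtly alter branching in one fruit fly interneuron after long developmental expression, on scant evidence and with no known cause. In fish this is merely a risk, which he can test. He should keep both constructs, add clutchmates expressing GFP alone, and trace everything blind. He should then compare every pair of groups with confidence intervals, using the GFP-only axons as his measure of normal growth.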